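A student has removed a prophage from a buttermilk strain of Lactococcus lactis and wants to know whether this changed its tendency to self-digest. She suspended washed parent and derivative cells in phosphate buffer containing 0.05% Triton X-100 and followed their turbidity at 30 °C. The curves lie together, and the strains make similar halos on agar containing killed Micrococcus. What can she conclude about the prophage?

Begin with what the instrument sees. Blank-corrected turbidity is roughly proportional to the number of intact cells. The fraction remaining is therefore ODt/OD0, the reading at time t divided by the starting reading, and percentage lysis is 100 × (1 − ODt/OD0).

For illustration, let the strains lyse at constant rates a and b. The gap between their remaining fractions is exp(−at) − exp(−bt). A real biological difference can disappear from this expression in two ways that matter here.

First, the assay can make a equal b. Each rate depends on hydrolases, wall and membrane. If the strains differ through their membranes, permeabilizing both with Triton can remove the difference. Her overlapping curves allow this, and halos report only hydrolase activity on external material. She therefore needs wells without detergent.

Second, when little lysis occurs, the gap is approximately (b − a)t, which may be smaller than the scatter between cultures. That is the risk in plain buffer at 30 °C. She therefore needs another accelerator, and warming supplies one.

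Together, these requirements make **detergent-free buffer at 37 °C a main comparison**. Separating the effects of warmth and detergent requires all four combinations, so the procedure follows.

1. Grow three or more independent cultures of each strain to OD600 0.6.
2. Spin at 5,000 × g for 15 minutes at 4 °C, wash once in 50 mM potassium phosphate, pH 7.0, and resuspend in it to OD600 0.7.
3. Divide each between 30 °C and 37 °C plates, with and without 0.05% Triton.
4. Read every 15 minutes, continuing longer if lysis is slight.
5. Judge each condition's gap against culture scatter, and repeat another day.

A gap confined to plain buffer, with equal halos, suggests membrane involvement. One surviving Triton favours hydrolases or wall. The membrane explanation remains a hypothesis with narrow support, and it predicts neither the size nor the direction of her result.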